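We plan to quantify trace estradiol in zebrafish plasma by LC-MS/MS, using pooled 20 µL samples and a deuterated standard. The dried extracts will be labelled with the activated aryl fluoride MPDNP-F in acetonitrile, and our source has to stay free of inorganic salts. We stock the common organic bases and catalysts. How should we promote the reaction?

Running a derivatization without salts can cost sensitivity if the familiar catalyst happens to suit the reaction poorly. That happens when estradiol is treated with sulfonyl chlorides: DMAP gives roughly 40 to 70% of the product obtained in carbonate buffer, depending on the reagent, and quinuclidine is the better choice.

That ranking belongs to sulfonylation, however. Your label reacts by aromatic substitution of fluoride, and DMAP is known to promote this very reaction with estradiol. Since the base is chosen for the reagent, you have no reason to avoid it. Add DMAP with the MPDNP-F to your dried extracts, follow the usual procedure for that label, and calibrate as normal.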